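Cholesteryl hemisuccinate can occupy a channel's malate sites

When cryo-EM structures of a malate-activated channel match with and without malate, it is natural to blame the missing voltage or bilayer. But the additive cholesteryl hemisuccinate (CHS) can be sitting in the malate sites. In 0.005% lauryl maltose neopentyl glycol (LMNG) with 0.001% CHS, about 20 µM, Arabidopsis ALMT9 from Sf9 cells gives the same two lipid-plugged classes at 0 and 10 mM malate.

CHS lodges in the fenestrations, the pore's lateral openings, while phospholipid plugs the pore. Even in 10 mM malate, CHS succinate groups occupy malate sites at the pore entry (R143 and R200) and exit (W120, Y208 and R226). Malate still appears elsewhere in the pore, so neither excess ligand nor visible ligand density shows that these sites are free of CHS.

CHS changes which states are recovered. Without it, unplugged classes appear in 10 mM malate, still in detergent at zero voltage, although better resolution and deeper classification may contribute to that gain. A possible explanation is that succinate outcompetes malate and keeps pore lipids from leaving, but this isn't established.

Omit CHS from solubilization onward. Extract in 2% dodecyl maltoside and exchange into 0.005% LMNG, with 10 mM malate in the final buffer. Expect to go from no resolved unplugged class to two, a narrow class and a wide class with three bound malates. Symmetry expansion and repeated classification without alignment work to separate the states. Sort by pore and fenestration density, since plugged and unplugged backbones can be nearly identical.

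Expect over two thirds of particles to remain plugged, with no malate at the entry, even without CHS. Voltage still matters for conduction: in simulations, the unplugged classes pass anions only under voltage, with further arginine movements.

The effect is known for ALMT9 in detergent. Arabidopsis ALMT1, a relative without fenestrations, has essentially the same malate-free structure in LMNG with CHS as in glyco-diosgenin, so CHS remains reasonable for that purpose. Start without CHS for other fenestrated ALMTs, and don't assume it is harmless in other carboxylate-binding proteins or in bilayers.

Inspect your CHS maps for succinate density on ligand-binding residues; if well-resolved maps show none, bilayers and voltage remain sensible next steps. Before attributing any state to malate, image the CHS-free sample with and without malate and process all datasets equally.

When a channel like ALMT9 looks the same with and without its ligand in CHS, repurify without CHS before blaming the missing voltage or bilayer.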